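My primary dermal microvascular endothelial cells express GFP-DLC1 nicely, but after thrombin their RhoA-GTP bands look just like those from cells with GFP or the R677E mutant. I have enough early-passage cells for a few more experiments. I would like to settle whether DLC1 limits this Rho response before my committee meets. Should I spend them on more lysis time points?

Spend them on total internal reflection fluorescence imaging of dT-2xrGBD, a probe recruited to endogenous Rho-GTP. Endothelial DLC1 can stop activation at the basal surface while the overall amount is preserved, so extra lysates could all miss it. Add the probe to your three groups and capture frames every 10 seconds, for 3 minutes before thrombin and 12 afterward. Normalize each cell's background-subtracted footprint signal to its own baseline. If only wild type fails to rise at around 2 minutes, across at least three independent experiments, DLC1 is restraining basal Rho.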